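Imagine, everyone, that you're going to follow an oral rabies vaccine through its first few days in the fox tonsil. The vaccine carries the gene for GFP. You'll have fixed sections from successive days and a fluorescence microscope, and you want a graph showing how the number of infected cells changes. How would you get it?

Your first instinct is probably to count whatever glows green. But stain that tissue for the viral nucleoprotein, N, and you find some cells with plenty of N and no GFP you can detect. The balance seems to lean further toward N on days two and three. I say "seems" because that's an impression from images, with no numbers attached. Still, your graph could drop while infected cells are sitting there uncounted.

So search by N, and then ask of every cell, is it also green? Write down both answers. Use one set of microscope settings for early, late and uninfected tissue, and let the uninfected tissue define background. Now graph the densities and the share of N-positive cells that aren't green.

Have you got a more accurate count? We don't know that. Those extra cells might be corpses, or phagocytes that have eaten antigen.

If that share stays tiny, use GFP. If it's substantial or climbing, add cell-type markers, count the intact epithelial cells with inclusions, and keep the phagocytes and corpses in a separate tally.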